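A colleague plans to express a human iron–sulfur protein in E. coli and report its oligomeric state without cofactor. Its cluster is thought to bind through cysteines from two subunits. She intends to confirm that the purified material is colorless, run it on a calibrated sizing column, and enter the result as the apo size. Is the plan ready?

It needs controls, because a colorless protein can mislead. Recombinant human NUBP1 can purify wholly dimeric with essentially no cluster, yet strong chelation yields a monomer that dimerizes upon cluster binding. Her protein's shared site makes this worth checking.

She should size untreated, mock-treated and chelated protein (100 mM pyridine-2,6-dicarboxylic acid, pH 7.0, overnight) beside a folded mutant lacking the shared cysteines. She should then remove the chelator and add iron with and without sulfide. Approve a cluster-driven switch only if chelation and mutation give monomer, and restoring dimer requires both sulfide and those cysteines.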